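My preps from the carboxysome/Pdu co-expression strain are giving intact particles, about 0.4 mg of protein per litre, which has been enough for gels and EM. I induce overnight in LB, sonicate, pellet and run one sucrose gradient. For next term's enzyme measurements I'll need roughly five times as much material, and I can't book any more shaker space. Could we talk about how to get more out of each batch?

I'd switch to Terrific Broth and check where you're losing particles. TB often gives three to four times the cell mass of LB, and better recovery could supply the rest. Use baffled flasks about a fifth full, induce around OD600 1 to 1.5, and grow overnight at 25°C. Scale the lysis buffer to 5 to 10 mL per gram of cells.

Before scaling up, assay a current prep for both enzymes. Yours is a carboxysome purification, which can miss the dehydratase-containing particles, and their similar sizes hide that on EM. If dehydratase is missing and you need it, split each harvest and give half the standard Pdu prep: rock for 50 minutes in 60% B-PER II in high-salt propanediol buffer with lysozyme and DNase, clear at 12,000 g, and pellet at 20,000 g for 20 minutes. Budget cells for both preps.

Run equal proportions of every fraction on a gel. Cargo in the debris calls for more complete lysis or a slower clearing spin, while cargo in the high-speed supernatant suggests breakage or incomplete pelleting.

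Re-extract the debris once, and let particle pellets soften overnight on ice before resuspending, since clumps get lost in the gradient. For routine assays, two rounds of differential centrifugation may let you skip the gradient altogether.

Judge each change by recovered Rubisco and dehydratase activity, because contaminants inflate protein yield. If you're still short, start stockpiling now. Two batches at 1 mg per litre would cover you, provided a test aliquot stays intact and active after snap-freezing in 10% glycerol.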